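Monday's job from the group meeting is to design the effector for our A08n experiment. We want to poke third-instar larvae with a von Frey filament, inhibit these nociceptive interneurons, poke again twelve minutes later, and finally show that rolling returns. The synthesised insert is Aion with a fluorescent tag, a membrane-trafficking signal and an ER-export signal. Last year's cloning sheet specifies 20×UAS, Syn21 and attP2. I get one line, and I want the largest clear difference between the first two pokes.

A large difference needs healthy rolling at the first poke. This insert reaches the membrane efficiently, so copying the sheet risks depressing rolling before activation. I will keep attP2, change to 5×UAS pUAST-attB, which should suffice, and drop Syn21 to be cautious.

My first assay will use no blue light. Retinal-fed larvae raised in darkness must roll like the parental and no-retinal controls. If they do not, I will hunt for stray light and then cut expression, however well they respond to illumination. Only normal rolling with poor silencing would justify a stronger vector. The defect is known from just one circuit, so I need this check with our driver.

Next comes 460 nm, 0.08 mW/cm², for 30 seconds. At twelve minutes, exp(−12/15) leaves a little under half the opened channels conducting, so one batch will test whether rolling is still clearly reduced. Another will get 595 nm at 7 mW/cm² straight away to test recovery. I do not expect rolling to vanish entirely.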